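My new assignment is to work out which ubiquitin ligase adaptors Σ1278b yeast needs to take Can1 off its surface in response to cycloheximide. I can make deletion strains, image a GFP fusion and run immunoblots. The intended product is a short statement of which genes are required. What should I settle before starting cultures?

The usual choice would be proline medium, to keep TORC1 quiet before stimulation, but that could hide the Bul1/2 route. The little evidence available suggests that proline-grown cells need neither Art1 nor Bul1/2 for this response. On ammonium without Can1 substrates, they need Bul1/2 and can do without Art1. TORC1 hyperactivation is the likely trigger, and cycloheximide still raises Npr1 phosphorylation on ammonium, so I have no need for the low baseline.

The medium therefore comes first. I will make minimal medium at pH 6.1 with 10 mM ammonium sulfate and 2–3% galactose. Arginine stays out because it drives mainly Art1-dependent endocytosis. Lysine and histidine stay out because they may uncover the site that Art1 recognizes.

Next I need wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant strains expressing Can1-GFP from the GAL1 promoter. I must use unaltered Can1, since E184Q goes through Art1 even in this medium.

I will grow them at 29 °C, add 3% glucose for an hour, and then apply 50 µg/mL cycloheximide. At 30 minutes I will collect extracts to blot for Can1 ubiquitin conjugates. At three hours I will image the cells beside untreated ones. I expect induced ubiquitylation and vacuolar signal in the wild type and art1Δ, and protection in the other two.

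Separate aliquots will get 5 mM arginine as a positive control. Losing ART1 should weaken that response greatly while leaving some of it. To confirm TORC1 stimulation, I will look for slower Npr1 migration, suppressed by 200 ng/mL rapamycin given 15 minutes after cycloheximide.

When I write the statement of which genes are required, the words "in Σ1278b grown on ammonium without Can1 substrates" will go in the same sentence.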